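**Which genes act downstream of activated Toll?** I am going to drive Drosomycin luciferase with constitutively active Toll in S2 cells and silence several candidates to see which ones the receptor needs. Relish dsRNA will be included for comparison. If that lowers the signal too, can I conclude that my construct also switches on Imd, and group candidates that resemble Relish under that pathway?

You could end up filing real Toll components under Imd. With Spätzle as the stimulus, Relish dsRNA reduces this reporter in one or more S2 stocks, yet Imd dsRNA does not. Needing Relish is therefore not proof of Imd signalling. Findings vary from lab to lab, and the dependence has not been established for activated Toll, so test your construct directly.

Run GFP, MyD88, Imd and Relish dsRNAs in triplicate, with active Toll or empty vector. Relative to GFP, look for loss of induction with MyD88 and preserved induction with Imd. In separate wells without the Toll construct, show that the Imd and Relish dsRNAs suppress an Attacin A reporter after 4 h with heat-killed E. coli.

With those controls passed, compare normalised Drosomycin signals in the active Toll wells. If Relish matches GFP, it is an acceptable negative control. If it is lower, drop it from that role.

Build your candidate experiment around the MyD88 and Imd controls, and assign no gene to Imd merely because it resembles Relish.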